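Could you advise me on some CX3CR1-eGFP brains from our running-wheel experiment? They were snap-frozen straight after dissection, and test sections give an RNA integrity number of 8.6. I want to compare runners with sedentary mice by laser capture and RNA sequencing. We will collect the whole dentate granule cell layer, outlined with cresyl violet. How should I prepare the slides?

The standard route is fresh-frozen sectioning, whose drawback is that soluble eGFP ends up faint. When green fluorescence guides capture, that calls for sucrose perfusion and an overnight sucrose soak before freezing, without fixative. You are locating a layer by cresyl violet, however, so losing the reporter costs you nothing.

Use your brains as they are. Cut cryosections, place them in 70% ethanol, stain briefly under RNase-free conditions, and dehydrate through graded ethanol and xylene. Dry them, capture the layer promptly and lyse it. Confirm RNA integrity on leftover stained tissue.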